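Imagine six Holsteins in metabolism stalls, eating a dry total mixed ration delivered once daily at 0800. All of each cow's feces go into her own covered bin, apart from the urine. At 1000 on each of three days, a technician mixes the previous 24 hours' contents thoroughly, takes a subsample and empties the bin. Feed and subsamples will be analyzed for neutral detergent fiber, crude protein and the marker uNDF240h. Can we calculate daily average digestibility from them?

You may have noticed that 1000 is two hours after feeding. Recall when that causes trouble. In cows fed like these, the fecal marker can cycle through the day, and a fresh grab taken in the first four hours after feeding can underestimate average fiber and protein digestibility. It happens because that grab represents just one part of the cycle.

Now look at what our technician is scooping. The bin holds everything the cow passed in 24 hours, and it has been mixed. Feces from the low hours and the high hours are already there in their actual proportions. The time on the clock tells us only when the bin was emptied. A total collection needs no special hour, so we gain nothing by moving the visit or adding night grabs.

We go ahead in the ordinary way. Put all concentrations on a dry matter basis, and take digestibility in percent as 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)]. Keep the 1000 routine, and average the three days for each cow.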